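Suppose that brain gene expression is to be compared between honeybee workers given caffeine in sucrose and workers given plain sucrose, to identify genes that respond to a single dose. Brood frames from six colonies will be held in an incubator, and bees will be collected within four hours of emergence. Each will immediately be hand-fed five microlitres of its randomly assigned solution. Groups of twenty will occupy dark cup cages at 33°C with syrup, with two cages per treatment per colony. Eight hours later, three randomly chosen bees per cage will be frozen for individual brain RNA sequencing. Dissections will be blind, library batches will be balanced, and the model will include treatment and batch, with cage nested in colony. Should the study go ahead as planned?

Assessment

Read counts will come from 72 individual brains, drawn from 24 cages across six colonies. For those counts to reflect biology, processing must not track treatment. Stray gland tissue and library effects can both shift a bee brain profile, but blind dissection and balanced batches make them sources of noise with no reason to favour either group.

Cage mates share an environment, so treating all 72 brains as independent would overstate our precision. Nesting cage within colony, as the usual random effect, deals with that. We have twelve cages per treatment and roughly seventeen degrees of freedom at cage level before batch terms, with every colony supplying both treatments. That is reasonable replication for consistent, moderate changes.

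Brain expression also changes quickly after emergence, and these bees will be only eight to twelve hours old when frozen. Could maturation masquerade as a caffeine response? It would have to differ between groups, yet the age window is narrow, assignment is random, and both wait eight hours in the same conditions. The findings will describe newly emerged workers, and the comparison among them is fair.

What we assume most is that the assigned solution produces a real difference in brain exposure. Bees hold liquid in the crop and share it, which could blur individual doses. However, each is hand-fed a volume well within crop capacity, and each cage holds one treatment, so sharing cannot carry caffeine to controls. Caffeine is readily absorbed and reaches the brain, and eight hours allows time for both uptake and transcription. Later syrup dilutes the crop contents without removing the dose, and any caffeine-induced change in feeding is part of the response to that dose.

None of these concerns is likely to distort the comparison, so the study should go ahead as planned.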